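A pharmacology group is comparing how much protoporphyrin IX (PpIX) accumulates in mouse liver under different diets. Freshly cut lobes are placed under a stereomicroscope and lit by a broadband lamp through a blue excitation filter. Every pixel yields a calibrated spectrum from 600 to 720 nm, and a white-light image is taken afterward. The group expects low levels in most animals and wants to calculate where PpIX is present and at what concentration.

Start with the light reaching the detector. PpIX contributes a·PpIX(λ), its photoproducts contribute Σcₖ·Pₖ(λ), and autofluorescence adds a declining curve. Because filters are imperfect, there is also reflected lamp light, which increases across this window. It is real light that is absent from dark frames, so calibration leaves it in.

Put x = (λ − 660)/60. To first order, autofluorescence is u₀ − u₁x and leakage is v₀ + v₁x, with u₁ and v₁ positive. Their sum has slope b₁ = v₁ − u₁. Both terms vary across the specimen, so **their difference has no fixed sign**. We therefore fit

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁x,

constraining only a and cₖ to be nonnegative.

Suppose we imposed b₁ ≤ 0 where the true slope is positive. The fitted slope would stick at zero. Ignoring photoproducts, a would shift by b₁·cov(PpIX, x)/var(PpIX), taken across wavelengths. The main peak lies at negative x, so this shift should be downward, and the unexplained tilt also enlarges the residuals. This is a prediction, which can be checked by refitting blanks containing added signals.

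The line is itself an approximation. Structured residuals in blank phantoms, control tissue or mirror-like reflections are the only reason to add curvature or a measured leakage spectrum.

With design matrix A and residual variance s², least squares gives covariance s²(AᵀA)⁻¹. Multiplying a's standard error by the two-sided 99.99% t value gives h. The fraction of a exceeding that uncertainty, max(0, 1 − h/a), serves as opacity, defined as zero at a = 0. This adapts to each pixel, whereas a fixed concentration threshold ignores blood's effect on detectability.

Tissue also attenuates excitation and emission. An empirical correction divides fluorescence by Rx·Rm^p, with calibrated reflectances Rx at 465–485 nm and Rm at 625–645 nm. Liver-like phantoms spanning absorption and scattering must supply p, correction limits and scale, and the correction is unreliable below about 1% blood. Test the result against a contact probe and dilutions with matched blanks, demanding contrast-to-noise above three.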